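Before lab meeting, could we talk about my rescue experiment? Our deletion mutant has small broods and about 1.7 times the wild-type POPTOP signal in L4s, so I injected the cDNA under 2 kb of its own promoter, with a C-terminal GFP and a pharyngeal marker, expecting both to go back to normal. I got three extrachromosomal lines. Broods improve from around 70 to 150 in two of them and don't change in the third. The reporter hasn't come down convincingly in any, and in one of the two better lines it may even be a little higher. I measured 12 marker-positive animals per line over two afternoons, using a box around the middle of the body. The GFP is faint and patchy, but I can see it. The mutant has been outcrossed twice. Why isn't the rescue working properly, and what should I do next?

Your construct probably does work. Doubling the brood in two of three lines is a respectable rescue, since arrays are mosaic and usually silenced in the germline. My best bet is that the reporter assay can't yet detect partial rescue. Patchy GFP suggests that many cells lack expression, the box mixes them with rescued cells and gut autofluorescence, and 12 animals is few.

Next, image about 30 marker-positive animals and 30 marker-negative siblings from each better line, alongside wild type in every session. Match L4 substage by vulval shape, outline the cells where the mutant is brighter, and score their GFP separately. If POPTOP falls where GFP is present, you have your answer. Check that the reporter is homozygous throughout, too.

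The second possibility is that a background mutation raises POPTOP, which is plausible after two outcrosses. Test whether RNAi or an independent allele also raises it, while outcrossing four more times.

If the phenotype follows the gene but GFP-positive cells stay bright, suspect missing regulatory sequence, tag interference or the wrong dose. Try an untagged genomic fragment or fosmid, with a single-copy insertion or CRISPR repair of the deletion as the fallback.

For lab meeting, show all three lines and say that brood size is partially rescued and the reporter is unresolved. I wouldn't interpret the slightly higher line yet.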